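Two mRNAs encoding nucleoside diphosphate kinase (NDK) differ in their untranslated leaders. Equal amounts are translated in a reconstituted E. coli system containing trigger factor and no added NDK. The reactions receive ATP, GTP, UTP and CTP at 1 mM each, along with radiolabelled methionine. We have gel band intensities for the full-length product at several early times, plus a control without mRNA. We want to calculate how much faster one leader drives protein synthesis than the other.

Begin with what generates the signal. Only newly synthesized protein incorporates labelled methionine. Band intensity is therefore I(t) = B + a × m × P(t), where B is background, a is signal per incorporated methionine, m is methionines per chain and P is the amount of product.

Could NDK already in the reagents enter this expression? It matters when a reaction must obtain CTP from CDP through newly translated enzyme. Host NDK then bypasses the gene, and the remedy is to omit trigger factor, which can carry stubborn NDK activity, and clean the other proteins and ribosomes. Here CTP is supplied, and the readout counts new chains. Any host enzyme is unlabelled and common to both reactions. Keep the mixture as it is, since extra cleaning could only cost time and yield.

During linear synthesis, P(t) = v × t, so the slope of intensity against time is a × m × v. Both products share a and m, giving v₁/v₂ = slope₁/slope₂. Subtract the control, fit the linear time points from the same exposure, and report the slope ratio with its uncertainty across replicates.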